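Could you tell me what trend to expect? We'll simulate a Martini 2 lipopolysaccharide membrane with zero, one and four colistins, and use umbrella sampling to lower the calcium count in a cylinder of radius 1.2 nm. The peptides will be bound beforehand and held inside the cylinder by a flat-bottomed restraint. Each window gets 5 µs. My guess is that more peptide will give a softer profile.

Peptides wandering out of the sampled region would be most people's concern, but your restraint prevents it.

Your guess does treat the membrane as an unchanging backdrop while you remove one of its components. Such removal can tip a material into an immobile state, and when the treatment shifts the tipping point, the resulting curves may be ranked by rigidity more than by affinity.

In Martini 2, calcium-poor patches can freeze, including their sugars, remaining ions and water, and colistin causes this earlier along the coordinate. So be prepared for stiffer profiles with more peptide, probably because of that freezing. It wouldn't show that your chemical intuition is wrong. Atomistic evidence, though slight, favours a little softening with one colistin.

Before ranking the curves, find the freezing onset for each loading, including the control. Use the fifth microsecond of every window to make separate averaged density maps of calcium, core sugars and headgroup water, and to calculate phosphate fluctuations. Look for pinpoint densities and a drop in motion relative to the unbiased, peptide-free membrane. Shade those ranges on the profiles, and test your prediction only where none of the three is shaded.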